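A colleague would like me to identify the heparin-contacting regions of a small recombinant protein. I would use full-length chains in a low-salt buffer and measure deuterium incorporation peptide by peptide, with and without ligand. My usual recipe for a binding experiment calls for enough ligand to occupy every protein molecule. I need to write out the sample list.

My usual recipe could cost me the map. Here, even matching heparin to protein mole for mole can spread protection over the whole sequence and leave large gaps in coverage. Five proteins per chain, labeled for 30 seconds, should show a more distinct site and retain more peptides than two.

Other labs' results aren't uniform, so my list will include 5:1, 2:1, 1:1 and protein alone, compared for coverage and uptake. I'll work at 5:1 unless the equimolar sample maps cleanly to a limited region.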